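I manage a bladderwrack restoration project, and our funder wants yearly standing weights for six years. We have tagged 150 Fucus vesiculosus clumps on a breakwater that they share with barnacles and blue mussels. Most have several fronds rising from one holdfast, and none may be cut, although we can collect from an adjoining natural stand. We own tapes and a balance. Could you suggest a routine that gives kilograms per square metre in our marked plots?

The usual approach is to bundle each plant and predict mass from length times maximum circumference squared, but that depends on the fronds staying free. Mussels can settle among them and tie them together with byssus threads. The shells then add girth that looks like successful restoration, while pulling the fronds apart tears away what you are monitoring. A calibration on clean plants shows neither problem, so measure below the tangle from the first visit, even though the fit will probably be weaker.

1. Define an individual as everything growing from one holdfast, and record its length L to the furthest tip.
2. On plants longer than 10 cm, take the circumference c around all fronds 2–3 cm above the holdfast. Use the same height and tension every time. Note any mussels, but leave them in place.
3. Record only length for plants of 2–10 cm, and count anything smaller.
4. Measure about 200 plants in the adjoining stand in the same way. Then harvest, clean and weigh them to obtain mass B.
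5. Fit ln(B) = a + b ln(L × c), and compare it with models using L × c² and length alone. Give the small plants their own regression on ln(L). If you collect at several sites, test for different slopes before pooling.
6. Exponentiate each prediction and correct its bias by multiplying by exp(s²/2), where s² is the residual variance. Add up the plants and divide by plot area. Rely on these totals more than on small changes in single clumps.
7. Repeat some readings to check consistency, and compare your estimates with harvested quadrats nearby.

This advice comes from limited field experience with Ascophyllum, in which the inflation and breakage were not quantified. Your calibration must therefore establish whether basal girth and these size classes suit bladderwrack. If its fronds reliably separate freely on your breakwater, maximum circumference is likely to be more precise.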